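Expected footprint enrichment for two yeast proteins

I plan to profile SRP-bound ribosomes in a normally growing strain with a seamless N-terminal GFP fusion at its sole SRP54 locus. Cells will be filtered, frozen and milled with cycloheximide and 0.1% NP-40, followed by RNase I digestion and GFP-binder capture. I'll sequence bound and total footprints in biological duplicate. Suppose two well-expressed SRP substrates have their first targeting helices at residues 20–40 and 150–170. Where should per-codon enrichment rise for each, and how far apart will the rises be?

I'll begin with the geometry. A footprint marks the codon being translated, while the exit tunnel hides roughly the last 30 to 40 residues. SRP can grip a helix once most of it has emerged, so binding should begin roughly 20 to 40 codons after the helix ends. That lag should be similar for both proteins.

Could GFP change the timing? It adds about 27 kDa near the N domain, which contacts the ribosome, so I take the possibility seriously. However, this is the only Srp54 in the cell, and losing SRP function makes yeast grow very poorly. Normal growth argues against a large defect. At roughly five codons per second, a second's extra delay would move an onset by only five codons, and a shared delay would cancel from the spacing. Erasing the separation would require a selective delay of around 25 seconds.

I also wonder about limited SRP redistributing after lysis. There is very roughly one SRP per few dozen ribosomes, and digestion and capture last far longer than the seconds that targeting takes in cells. Exchange could therefore change peak heights and how long enrichment persists along the gene. But freezing and cycloheximide hold the ribosomes essentially in place, and rebinding cannot expose a helix that is still buried or not yet made. Any earlier, helix-independent association should mainly add a baseline beneath the rise. Scarcity also limits yield, but well-expressed substrates are the favourable case for coverage.

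I expect bound-over-total enrichment to rise at roughly codons 60 to 80 for the first protein and 190 to 210 for the second. The rises should be about 130 codons apart, or 390 nucleotides, give or take 10 to 20 codons for differences in helix hydrophobicity and compaction in the tunnel. I would measure that spacing between the rising edges, since the maxima also depend on SRP release.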